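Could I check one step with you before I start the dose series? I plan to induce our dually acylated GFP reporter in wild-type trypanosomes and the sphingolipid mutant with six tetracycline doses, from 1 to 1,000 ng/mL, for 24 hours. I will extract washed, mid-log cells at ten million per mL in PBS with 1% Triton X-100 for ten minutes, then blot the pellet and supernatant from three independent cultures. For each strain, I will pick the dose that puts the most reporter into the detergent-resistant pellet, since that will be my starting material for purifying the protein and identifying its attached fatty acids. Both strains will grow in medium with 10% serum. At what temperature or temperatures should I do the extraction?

My first thought is 4°C, because ordered, sterol- and sphingolipid-rich membranes resist Triton X-100 in the cold and largely dissolve at 37°C. A dually acylated reporter associated with them should pellet only after cold extraction.

Could serum lipids mask the mutant's defect? Possibly, but both strains get the same medium, and that wouldn't change my choice of temperature. Could the detergent be limiting? At 1% with ten million washed cells per mL, I doubt it.

What I can't dismiss is the rule for choosing the dose. Maximising reporter in the pellet is likely to favour the highest expression, where acylation might saturate and excess protein might aggregate. Aggregates would pellet too, as would reporter bound to the trypanosome's detergent-resistant cytoskeleton. A cold blot can't distinguish these from membrane-associated protein, and three cultures would simply reproduce the ambiguity. You could then purify a large amount of poorly acylated reporter, especially from the mutant, where the true resistant-membrane pool may be small.

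Would the fatty acid analysis expose that? It might show a low yield, but only after the purification, and you could mistake that for an effect of the mutation. A warm extraction tests it earlier, since reporter held by ordered lipids should be released, whereas aggregated or cytoskeletal material should mostly remain.

So I would extract at both 4°C and 37°C, splitting every culture at every dose and keeping each half at its temperature through the spin. For each strain, I would choose the dose giving the largest amount that pellets in the cold but is released in the warm, then do the preparative extraction at 4°C. My one precaution is to include protease inhibitors and compare pellet plus supernatant across temperatures, so degradation isn't mistaken for release.

I expect a clear temperature-sensitive pool in the wild type and possibly less in the mutant. I don't know whether high doses will produce aggregates, but I'm fairly confident the comparison is worth the extra lanes.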